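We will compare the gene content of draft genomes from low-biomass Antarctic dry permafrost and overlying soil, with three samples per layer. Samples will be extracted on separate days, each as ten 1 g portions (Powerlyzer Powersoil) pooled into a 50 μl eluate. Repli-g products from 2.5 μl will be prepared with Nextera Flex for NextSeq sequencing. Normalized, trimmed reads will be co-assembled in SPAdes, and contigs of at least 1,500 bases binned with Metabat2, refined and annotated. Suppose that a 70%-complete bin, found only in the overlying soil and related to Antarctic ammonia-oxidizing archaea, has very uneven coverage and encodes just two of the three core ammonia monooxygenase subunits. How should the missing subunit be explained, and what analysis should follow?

Your bin's incompleteness already makes a missing gene unsurprising. If each gene had a 70% chance of recovery, you would get all three subunits only about a third of the time. That is rough, since neighbouring genes tend to be lost together, but the amo genes of soil archaea are often not all adjacent. Repli-g amplification of scarce template also overcopies some regions and barely copies others, which fits your uneven coverage. Normalization cannot restore missing regions, and the gene could also sit on a contig below 1,500 bases or one that Metabat2 left unbinned. If it is amoC, multiple similar copies may have broken the assembly.

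Kit or handling DNA deserves a thought with so little biomass, especially as you list no blanks. To explain this bin, though, it would have to supply most of a genome related to Antarctic ammonia-oxidizing archaea, and only in the overlying soil. Typical contaminants are water- and skin-associated bacteria, while these archaea are expected soil residents, so that is unlikely. True gene loss is also a poor bet, because the enzyme needs all three subunits and the other two are retained.

I would report the subunit as not recovered, most likely because of amplification bias and incomplete assembly or binning, and treat the organism as a probable ammonia oxidizer. Search the unbinned and short contigs, the assembly graph and the reads from before normalization using that subunit's sequence from close relatives. Then reassemble any hits and check for read-pair links to the bin. If nothing turns up, use targeted PCR on the remaining unamplified eluate, bearing in mind that a product shows the gene is in the sample without assigning it to this genome. Don't count the gap as a gene-content difference between the layers.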